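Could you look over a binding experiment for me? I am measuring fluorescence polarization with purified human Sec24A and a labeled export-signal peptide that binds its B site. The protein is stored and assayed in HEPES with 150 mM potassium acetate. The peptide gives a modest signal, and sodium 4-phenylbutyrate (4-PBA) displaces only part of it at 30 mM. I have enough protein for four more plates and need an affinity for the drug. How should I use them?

Spend them on a titration in chloride buffer. The B site grips carboxylates with a cluster of arginines, and acetate is a carboxylate that can sit there too. Even your top dose is outnumbered fivefold by it. That could explain both the modest peptide signal and the poor displacement, and more replicates would preserve the bias.

1. Prepare 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2.
2. Dialyze or desalt the Sec24A into this buffer, since adding it straight from storage would bring acetate along. Check that it stays soluble.
3. Find out whether the peptide came as an acetate salt, and exchange it if so. Dissolve the drug in the new buffer and check the pH.
4. Titrate protein against a fixed, low concentration of peptide. Remeasure the peptide's Kd, because the old value may include competition.
5. Choose a protein concentration that gives a clear signal without saturation, and titrate 4-PBA below and above 10 mM. Keep added sodium constant with NaCl. For a 30 mM top dose, the 10 mM well gets 20 mM NaCl and the drug-free well gets 30 mM. Do not balance with sodium acetate.
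6. Include peptide alone at each dose and, if available, a B-site mutant protein to define the signal without specific binding.
7. Fit a competitive binding model using the new peptide Kd, and report the buffer alongside the result.

For simple competition, apparent Kd = Kd × (1 + [acetate]/Kd,acetate). You cannot use this to rescue your existing numbers, because acetate's affinity is not established, and the shift could be small or large. Use your last plate to find out by running chloride and acetate at equal ionic strength, each with and without drug. Weaker peptide binding and weaker displacement in acetate would point to interference.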